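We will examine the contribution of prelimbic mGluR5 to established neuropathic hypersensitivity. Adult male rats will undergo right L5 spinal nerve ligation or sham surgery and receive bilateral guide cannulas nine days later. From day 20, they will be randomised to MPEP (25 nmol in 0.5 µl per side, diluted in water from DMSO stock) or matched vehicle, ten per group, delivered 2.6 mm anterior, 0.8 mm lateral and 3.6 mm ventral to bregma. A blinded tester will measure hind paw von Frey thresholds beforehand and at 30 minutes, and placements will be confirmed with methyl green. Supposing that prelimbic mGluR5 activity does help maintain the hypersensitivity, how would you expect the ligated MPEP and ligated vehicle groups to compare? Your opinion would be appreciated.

Suppose the placements look right, the vehicle does nothing, and the conclusion still proves wrong. The step I cannot see is where the drug travelled, because methyl green marks the injection site without reproducing MPEP's diffusion. A 0.5 µl infusion plausibly spreads roughly half a millimetre to a millimetre, so some could reach the anterior cingulate or infralimbic cortex. To mislead, though, that diluted fringe would have to produce most of the effect while the heavily exposed prelimbic cortex produced little. With a conventional volume, confirmed tips and testing at 30 minutes, I think that is unlikely. If prelimbic mGluR5 does contribute, as you suppose, spread is more likely to alter the size of the effect than its direction.

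I also wonder about the solution itself, since 25 nmol in 0.5 µl is 50 mM. That needs a substantial DMSO fraction, and precipitation on dilution would lower the delivered dose without showing in the vehicle group. However, the concentration is so far above that needed to block mGluR5 that nearly all the drug would have to be lost, or the injector blocked, to abolish the effect. Checking that the solution is clear and flows should suffice. The same high concentration could inhibit NMDA receptors near the tip, which limits claims of receptor specificity but gives me no reason to expect the relief to disappear.

I therefore expect both ligated groups to start with similarly low right hind paw thresholds. At 30 minutes, the MPEP group should have clearly higher thresholds, moving towards sham values, probably without complete recovery, while the vehicle group stays near its baseline. Little change in MPEP-treated shams would support relief of hypersensitivity over a general suppression of withdrawal. The design is suitable for that comparison, and injections into neighbouring cortex would be needed only to claim that the effect is exclusive to the prelimbic area.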